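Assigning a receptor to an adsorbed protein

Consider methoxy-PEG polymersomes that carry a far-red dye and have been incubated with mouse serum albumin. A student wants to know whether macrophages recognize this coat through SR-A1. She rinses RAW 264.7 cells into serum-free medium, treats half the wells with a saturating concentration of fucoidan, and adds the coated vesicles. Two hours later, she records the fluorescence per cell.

Her comparison needs a parallel pair of wells containing uncoated vesicles. Under these conditions fucoidan tends to raise their uptake, and the same effect could offset inhibition of the coated ones. For each form, she should divide background-corrected median fluorescence with fucoidan by that with vehicle. An uncoated ratio above one paired with a coated ratio below one supports recognition of albumin. Even a coated ratio of one may reflect blockade when the uncoated ratio is higher. Because the enhancement is sparsely documented, she must measure it in every replicate.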